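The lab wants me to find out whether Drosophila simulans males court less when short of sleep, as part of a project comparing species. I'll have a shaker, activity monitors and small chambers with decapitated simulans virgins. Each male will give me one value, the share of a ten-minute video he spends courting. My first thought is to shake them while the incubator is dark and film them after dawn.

That alone could hand me a misleading negative. In Canton-S melanogaster, a night of shaking (ZT12-ZT0) roughly spares morning courtship, a shift to ZT16-ZT4 lowers it, and sixteen hours lowers it drastically. I don't know that simulans shares those timings, so I'll let a pilot choose the schedule.

I'll compare no shaking, ZT12-ZT0 and ZT8-ZT0, using about 15 seconds of shaking per minute. All three groups get filmed about thirty minutes after lights-on, which keeps test time out of the comparison. I'll track walking too, in case the males slow down generally, and log sleep from the day before.

The main experiment will also need a control for how much shaking they receive. For ZT8-ZT0, that means 30 seconds per minute during ZT16-ZT0, giving the same total and the same stopping time.

If the overnight schedule lowers courtship, I'll keep it. If only sixteen hours does, I'll adopt that. If neither does, I'll confirm sleep loss and rebound against the same hours of the previous day before I interpret the result.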